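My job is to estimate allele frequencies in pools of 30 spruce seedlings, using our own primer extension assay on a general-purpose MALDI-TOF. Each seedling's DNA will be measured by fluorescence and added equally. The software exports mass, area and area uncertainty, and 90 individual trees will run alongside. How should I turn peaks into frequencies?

Unequal contributions are the usual worry, but measuring each DNA covers that. I'm more interested in dividing one signal by a total when that signal may truly be nothing. Any area awarded to an empty position makes a pure sample resemble a blend. Here, fixed loci would look variable, and I'd overstate diversity.

iPLEX spectra behave like this, probably owing to baseline noise. Taking off the uncertainty can sharpen their homozygote clusters with little effect on heterozygotes, but our software may define uncertainty differently, so I need to test it.

For the 90 trees, I'll subtract each peak's uncertainty from its area, set negatives to zero, and plot intensity against allelic proportion both ways. If the homozygotes draw together, I'll treat the pools identically. Then I'll interpolate each pool between that SNP's AA, AB and BB means, taken as 0, 0.5 and 1, clamping beyond the ends. A heterozygote correction alone would leave displaced endpoints uncorrected.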